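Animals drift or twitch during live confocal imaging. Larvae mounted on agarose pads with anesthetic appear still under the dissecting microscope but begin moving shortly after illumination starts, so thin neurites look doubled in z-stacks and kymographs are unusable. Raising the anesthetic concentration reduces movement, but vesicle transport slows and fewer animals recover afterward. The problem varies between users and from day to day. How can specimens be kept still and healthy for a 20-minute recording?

The illumination is probably arousing the animals, since worms avoid blue light, so combine less light with physical restraint. Mount them on fresh 10% agarose pads (about 5% for young larvae) in 0.5 to 1 µl of 0.1 µm polystyrene beads, with little or no levamisole, at most about 1 mM.

Focus using dim transmitted light, minimize 488 nm power, and use a red reporter or spinning disk where possible.

Slow drift suggests drying or settling, so seal with VALAP and wait five minutes. Standardize pad thickness, liquid volume and temperature across users, and check transport speed and recovery.

If twitching persists, try a microfluidic trap or a lite-1 background, after confirming normal transport. Image registration can rescue residual drift, but not bending.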